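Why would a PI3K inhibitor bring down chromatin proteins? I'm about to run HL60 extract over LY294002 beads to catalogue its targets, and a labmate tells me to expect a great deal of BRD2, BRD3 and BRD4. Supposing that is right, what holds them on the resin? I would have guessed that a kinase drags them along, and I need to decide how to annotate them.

Expect those three to be the most abundant proteins on your beads. For BRD4 the cause is established: LY294002 binds its first bromodomain directly. I-BET151 blocks capture while ATP does not, and the first-bromodomain mutation Y97A abolishes capture while the second-bromodomain mutation Y390A does not. Even PI3K-inactive LY303511 captures it.

To confirm this in your extract, compare ligand-free beads with LY294002 beads given vehicle, saturating I-BET151, or MgATP. The BET proteins should exceed background and leave only with I-BET151. Annotate BRD4 as direct, and BRD2 and BRD3 as putatively direct, even if a partner kinase turns up.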